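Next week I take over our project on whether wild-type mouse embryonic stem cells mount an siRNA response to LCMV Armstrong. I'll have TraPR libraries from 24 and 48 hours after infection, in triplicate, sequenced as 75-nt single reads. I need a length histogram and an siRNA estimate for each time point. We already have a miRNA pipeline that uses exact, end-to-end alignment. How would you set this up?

The natural first move is to reuse that pipeline and total the 21–23-nt matches. But these libraries hold abundant 21-nt terminal reads with a non-templated 5′ G. Exact alignment loses them if your reference lacks that base, while counting them unexamined may overestimate siRNAs.

Use a mouse-plus-virus reference with intact ends, and inspect it for the G. Run 18–32-nt reads through STAR with soft-clipping, at least 16 matched bases and a mismatch fraction no higher than 0.1. Add up to three clipped bases to aligned length, count multimappers once, and scale per million 18–32-nt reads.

Label terminal reads with the extra G, or trailing C on the reverse strand. For every replicate, generate counts, histograms and phasing with and without them. Check phasing by strand, segment-wide and within 100 nt of each end, requiring 22-nt steps beyond the terminal pile.

Whether Dicer makes the labeled 21-mers is undecided, so retain them in your files. Report both estimates wherever their removal alters your conclusion, and the ordinary estimate elsewhere.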